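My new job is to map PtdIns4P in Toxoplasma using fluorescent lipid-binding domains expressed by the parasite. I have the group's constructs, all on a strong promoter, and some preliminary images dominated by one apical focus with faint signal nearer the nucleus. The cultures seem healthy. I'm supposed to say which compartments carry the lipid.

Whatever lipid my probe occupies may be unavailable to the parasite. That is the likely, though unproven, reason that abundant tight binders make dense granule cargo collect in clusters of undersized vesicles. My dominant focus could be such a cluster, even in healthy cultures.

Above all, I need a readout independent of the probe. I'll stain GRA3 in probe-free, probe-expressing and non-binding-mutant parasites, and classify granules as dispersed, clustered or absent. Simply watching the mutant lose its spot would settle nothing, because it would do so whether the pool were native or induced.

For the map, I'll start with GOLPH3, which binds weakly. I'll group cells by total fluorescence and accept only the range where GRA3 resembles the probe-free sample, adding TgSORTLR to locate the trans-Golgi. I should note division stage too, since P4M moves to the Golgi as division starts while the cargo cluster stays.

I can then name the pools seen in undisturbed cells, but I won't claim their relative sizes.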